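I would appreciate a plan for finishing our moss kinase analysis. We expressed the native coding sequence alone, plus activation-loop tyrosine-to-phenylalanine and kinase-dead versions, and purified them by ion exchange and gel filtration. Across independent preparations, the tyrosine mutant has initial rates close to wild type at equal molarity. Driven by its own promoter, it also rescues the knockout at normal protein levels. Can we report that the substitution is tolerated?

The usual approach compares mutant and wild type in one format, which can mislead when a fusion partner affects them unequally. A mutant may work on MBP yet fail on GST. Your proteins never carried a tag, however, and the rescue agrees with them, so go ahead with the ordinary comparison.

For each preparation, subtract the kinase-dead rate from both rates and divide mutant by wild type. Present the mean and spread beside the rescue data, and report the substitution as tolerated. You have no need to build fusions.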